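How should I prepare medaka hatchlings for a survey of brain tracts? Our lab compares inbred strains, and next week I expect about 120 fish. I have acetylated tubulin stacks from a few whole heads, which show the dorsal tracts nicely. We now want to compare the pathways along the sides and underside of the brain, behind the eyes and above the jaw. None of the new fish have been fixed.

Before committing them to paraformaldehyde and about ten hours with forceps, test a shortcut from larval zebrafish. After trichloroacetic acid (TCA) fixation and brief collagenase treatment, zebrafish bodies crumble while their brains stay whole. I cannot promise that medaka do the same, so start with spares.

Anesthetize them and fix for several hours at room temperature in 2% TCA made in PBST, meaning PBS plus 1% Triton X-100. This choice matters most, since TCA forms no cross-links, which probably eases digestion. Rinse repeatedly in PBST, then rock at room temperature in collagenase at 1 mg/mL in PBS. Try 10, 15 and 20 minutes, stopping early if bodies start separating. Wash out the enzyme with PBST, swirl gently in a Petri dish, and pick out the brains for staining.

Scale up only if you recover enough intact brains per hatchling and their tubulin-labeled tracts are continuous. Fragmented brains call for less digestion. Stay with conventional dissection if the pilot fails, or if you need bright-field detail or an antigen that TCA damages.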